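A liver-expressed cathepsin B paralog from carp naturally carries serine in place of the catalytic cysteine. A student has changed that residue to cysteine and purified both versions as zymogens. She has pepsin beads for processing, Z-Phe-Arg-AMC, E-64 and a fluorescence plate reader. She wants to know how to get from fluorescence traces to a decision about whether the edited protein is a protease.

With little substrate consumed, a well's slope is approximately

v = b + c + kE(t)f(I).

Here b is blank drift, c is contaminant activity, k is signal rate per unit enzyme, E(t) is surviving processed enzyme, and f(I) is the fraction escaping inhibition.

Demanding that E-64 abolish the signal assumes f(I) approaches zero. However, a dead paralog carries other substitutions that may spoil inhibitor or probe binding, so k can be positive while f(I) stays large.

The parent lacks the nucleophile and reports b + c. For identically prepared proteins without E-64, therefore,

v(mutant) − v(parent) ≈ kE(t).

E(t) rises with processing but may fall within minutes through self-digestion. Sample activation densely from the first minute, add 10 µM pepstatin A, remove the beads and measure initial slopes immediately.

Conclude rescue if cleavage grows with processing and enzyme concentration while the parent and a pepsin-only mock stay at background, even if E-64 inhibits poorly. Confirm by digesting protein with pepstatin present. The subtraction assumes comparable samples, so check on a gel that processed parent survived, and repeat with independent preparations. Evidence for resistance and instability is thin, so measure both for this protein.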